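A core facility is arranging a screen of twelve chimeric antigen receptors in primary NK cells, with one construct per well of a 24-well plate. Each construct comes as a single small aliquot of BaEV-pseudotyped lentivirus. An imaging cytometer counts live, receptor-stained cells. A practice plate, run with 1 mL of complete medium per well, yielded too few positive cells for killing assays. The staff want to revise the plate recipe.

**1. Which change deserves priority?**

Bring every well to about 3 centipoise (cP) with methylcellulose for a 24-hour exposure, then wash. Complete medium, at around 0.8 cP, is too thin for efficient delivery, and correcting this can yield several times more positive cells. Larger doses would exhaust the aliquots for a modest return. Commercial enhancers help less and contribute nothing once the medium is thickened.

**2. How much polymer belongs in each well?**

Measure dilutions of a 3% stock of roughly 56 kDa methylcellulose on a viscometer at 37°C. Read the concentration giving 3 cP from a plot of log viscosity against concentration. If that concentration is C percent, a 1,000 µL well needs 1,000 × C / 3 µL of stock. Cells, vector, medium and IL-2 (100 U/mL final) make up the remainder.

**3. What should precede the full screen?**

Experience across vessels is limited, so test 0.8, 2, 3 and 5 cP in these plates with matched donors. Expect an intermediate peak. Image around day nine, because transferred protein inflates earlier counts.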